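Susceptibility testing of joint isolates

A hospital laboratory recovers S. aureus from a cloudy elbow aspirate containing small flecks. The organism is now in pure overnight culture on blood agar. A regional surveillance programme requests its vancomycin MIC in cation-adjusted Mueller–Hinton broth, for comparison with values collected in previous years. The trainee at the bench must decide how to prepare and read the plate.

Standard broth microdilution exposes dispersed cells to antibiotic immediately, and its weakness is that it can overstate activity against bacteria aggregated in joint fluid. When that activity is the question, dosing must be timed by aggregate size. Shaken synovial cultures started at 10^5 CFU/ml yield 5–30 µm aggregates after approximately 6 hours and visible clumps after approximately 9. Laboratories report mixed results, so anyone using that model should check the timing locally and test both sizes.

This request, however, is for a broth MIC. The assay involves neither synovial fluid nor a growth period in it before dosing, and the flecks in the specimen do not carry over into a fresh colony suspension. The standard procedure is therefore correct.

1. Prepare twofold vancomycin dilutions in the specified broth at twice their final concentrations, and dispense 50 µl per well.
2. Suspend several fresh colonies in saline, mix until smooth, and adjust to a 0.5 McFarland standard.
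3. Dilute in broth to about 10^6 CFU/ml. Within 15 minutes, add 50 µl per well, giving about 5 × 10^5 CFU/ml.
4. Include a drug-free growth control, an uninoculated well and a quality control strain such as S. aureus ATCC 29213.
5. Plate a diluted sample from the growth control immediately to verify the inoculum and its purity.
6. Incubate without shaking at 35°C in air for the period the programme's standard requires. CLSI specifies 24 hours for vancomycin against staphylococci.
7. Confirm that the growth control has grown, the uninoculated well is clear and the control strain is within range.
8. Record the lowest concentration that prevents visible growth.

Submit this value as the broth MIC. Growing aggregates first would make it impossible to compare with the programme's earlier records.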